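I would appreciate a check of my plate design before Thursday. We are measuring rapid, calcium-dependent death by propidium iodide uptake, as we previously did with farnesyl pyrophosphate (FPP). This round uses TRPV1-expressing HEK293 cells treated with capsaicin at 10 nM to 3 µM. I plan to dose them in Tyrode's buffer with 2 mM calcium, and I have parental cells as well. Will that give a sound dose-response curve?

Yes, go ahead with calcium in the buffer from the start. With FPP there is a reason to hold it back: that lipid can precipitate in calcium-containing solutions, so 10 minutes in saline before adding CaCl₂ probably lets more reach the cells. Your agonist is capsaicin, which is essentially uncharged at this pH, carries no phosphate groups and stays dissolved in Tyrode's over your range. Calcium dependence alone is no reason to change the order.

Put both cell lines in Tyrode's containing propidium iodide and record their starting fluorescence. Add capsaicin in roughly threefold steps, keeping the solvent concentration constant, and begin reading straight away. Include solvent-only wells for background death and detergent-treated wells for maximal uptake. The parental cells will show whether any killing is independent of TRPV1.

Use the first plate to choose a reading time at which the doses are well separated. Then subtract the solvent signal, express uptake as a fraction of the similarly corrected maximum, and fit it against log concentration.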